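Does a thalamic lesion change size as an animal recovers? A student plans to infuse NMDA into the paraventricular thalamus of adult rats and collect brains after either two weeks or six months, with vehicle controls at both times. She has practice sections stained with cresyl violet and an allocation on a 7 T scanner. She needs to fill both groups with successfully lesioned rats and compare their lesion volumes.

Start from the relation measured volume = k × true volume, where k depends on what the technique detects. The measured ratio of late to early lesions then equals the true ratio multiplied by k(late)/k(early). A fair comparison needs a stable k.

For cresyl violet at low magnification, k is around one half, because stained glia obscure the edge of neuronal loss. It also falls over months, probably as gliosis subsides. An unchanged lesion could therefore seem to shrink by more than half. NeuN shows the missing neurons directly and avoids this dependence on glia.

For T2 brightness, k is around five at one hour, because oedema spreads into surviving tissue. It differs greatly among rats and reaches zero by two weeks. Scanning thus cannot supply final size. It does make a good screen, since at 7 T the one-hour signal is sharp, at its maximum and almost absent after vehicle.

The student should proceed as follows:

1. Collect turbo-RARE T2 images at one hour, using TR 2000 ms, effective TE 48 ms, 0.08 mm pixels and 0.3 mm slices. Locate the tip and multiply summed bright area by slice spacing.
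2. Derive a failure cutoff from initial scans and histology, including vehicle rats. Apply it before assigning survival times.
3. Block free-floating 40 µm sections, then use mouse anti-NeuN (1:2000, 18 hours, room temperature), biotinylated secondary (1:500, one hour), avidin-biotin peroxidase and diaminobenzidine.
4. Starting randomly, trace neuron-free tissue with its gliosis on every fourth section. Multiply summed area by 0.16 mm, sampling more closely if the Gundersen-Jensen error coefficient exceeds 7%.
5. Compare spared volume with shams if tissue collapses.

Findings differ between laboratories, so she should check both stains on adjacent sections at each survival time, measuring an undamaged structure too, to exclude unequal shrinkage.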